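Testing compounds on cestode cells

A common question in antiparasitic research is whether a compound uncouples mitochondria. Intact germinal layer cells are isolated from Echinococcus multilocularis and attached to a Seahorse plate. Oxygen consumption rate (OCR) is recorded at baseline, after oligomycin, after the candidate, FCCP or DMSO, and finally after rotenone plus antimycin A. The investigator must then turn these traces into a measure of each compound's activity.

Express each response against the same well's rate just before the test compound, with oligomycin already present:

Relative increase = (OCR after − OCR before) / OCR before.

The denominator must lie well above cell-free background. Titrate each compound separately, and compare it with DMSO and FCCP on every plate in at least three independent experiments.

The mammalian convention of subtracting the final reading can fail here. Rotenone plus antimycin A leaves about a quarter of basal OCR in mammalian cells, but may leave nearly all of it in germinal layer cells that still respond to FCCP. That remainder cannot be assumed to be non-mitochondrial. Subtracting it gives denominators near zero, and demanding that the inhibitors abolish a response rejects real uncouplers.

This insensitivity rests on one laboratory's observation, so compare the inhibitors with vehicle, using stocks verified on mammalian cells. Omit the injection and subtraction if nothing changes, but retain them if OCR falls to a clear plateau.

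Finally, check membrane potential with TMRE. Higher OCR together with lower fluorescence per aggregate area supports uncoupling.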